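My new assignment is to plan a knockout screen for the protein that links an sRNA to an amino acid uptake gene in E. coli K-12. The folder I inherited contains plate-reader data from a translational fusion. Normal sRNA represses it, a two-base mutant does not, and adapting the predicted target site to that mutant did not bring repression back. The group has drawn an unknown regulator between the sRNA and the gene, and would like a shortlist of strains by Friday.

The customary move is to read failed rescue as indirect control and hunt for the intermediate, but that assumes the repaired site was the only one. If the mutated bases also pair at a second required site, I could spend months screening for a protein that doesn't exist.

Before choosing strains, I'll slide the surrounding 10–15 sRNA bases along the whole leader and opening codons, by eye and by software with the known hit masked. Wobbles and short matches count. For a second candidate, I'll sketch both helices and complete the fusion set: unchanged, each site adapted, and both adapted. The edits must spare the start codon, Shine-Dalgarno core and local fold. I'll measure each with empty vector and both sRNAs separately, dividing its vector signal by its sRNA signal.

Should the double fusion obey the mutant and escape the normal sRNA, I'll confirm by gel shift and recommend dropping the screen. With no further site or no joint rescue, an intermediate stays possible, alongside misfolding or a bad prediction. Friday's message will call the link unresolved.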